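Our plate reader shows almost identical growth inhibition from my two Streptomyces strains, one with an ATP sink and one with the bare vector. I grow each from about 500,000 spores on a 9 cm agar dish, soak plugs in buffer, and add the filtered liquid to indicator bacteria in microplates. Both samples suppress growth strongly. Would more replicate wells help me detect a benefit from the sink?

Change the seeding first, to about 1,000 viable spores per dish for both strains. Packed cultures probably starve early, which can start antibiotic production in your control and hide what the sink adds. Extra wells cannot undo that. From around 100,000 spores, a bioassay may show a tie where LC-MS still finds differences, so examine extracts before giving up. Not every lab sees this pattern. Check yours by running 1,000, 10,000 and 100,000 spores side by side, and use a level where growth is dependable and the control inhibits weakly.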